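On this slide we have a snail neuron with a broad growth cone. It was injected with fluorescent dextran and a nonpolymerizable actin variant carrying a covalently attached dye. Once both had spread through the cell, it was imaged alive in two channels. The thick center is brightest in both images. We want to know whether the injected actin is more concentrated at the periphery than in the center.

Can we simply divide one image by the other? Recall when that gets us into trouble. If you detect monomer by staining with DNase I, the stain also attaches to pointed ends and mitochondria. You then need sister cells, extracted before fixation, to find out how much of each region's brightness is insoluble material.

Now look at where our fluorescence comes from. The dye is attached to the very protein we are asking about, and that protein cannot polymerize. Nobody added DNase I, so its extra binding sites contribute nothing, and we have no reason to prepare extracted sisters.

So yes, go ahead and divide. Subtract background from both channels, and mask pixels where dextran is barely detectable. Calculate actin fluorescence over dextran fluorescence in the periphery, then do the same in the center. That deals with thickness. Divide the peripheral ratio by the central one, and the amount injected cancels too. A value above one means that the labeled actin is enriched peripherally per unit of accessible cytoplasm. Repeat across cells and cultures, and report the mean with its uncertainty.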